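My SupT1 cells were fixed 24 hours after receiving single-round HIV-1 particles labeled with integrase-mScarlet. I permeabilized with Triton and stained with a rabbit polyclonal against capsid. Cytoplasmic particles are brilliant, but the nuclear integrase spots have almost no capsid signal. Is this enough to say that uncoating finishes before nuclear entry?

Dim spots like these arise when CPSF6 coats nuclear capsids and excludes antibodies, even polyclonals. Cytoplasmic particles escape this, so you cannot infer uncoating.

Displace CPSF6 in live cells with 15 µM PF74 from hour 22, fix with formaldehyde at hour 24, then apply ice-cold methanol for 10 minutes. SupT1 needs both, although either works in HeLa-derived cells, so validate each cell type. Shorten the pulse if staining holds, and check nuclear spot numbers against DMSO for possible losses. Study location, integrity and DNA exposure without PF74, which can alter all three.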